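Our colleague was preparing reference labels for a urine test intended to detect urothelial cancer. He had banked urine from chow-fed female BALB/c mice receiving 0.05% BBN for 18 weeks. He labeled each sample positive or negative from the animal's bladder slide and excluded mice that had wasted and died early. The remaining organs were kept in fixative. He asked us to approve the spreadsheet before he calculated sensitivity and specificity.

The labels need rebuilding, because many of his negative mice probably had cancer. With this strain, sex and regimen, close to nine in ten evaluable animals develop carcinoma in the renal pelvis or ureter, whereas bladder cancer is uncommon. A test that correctly detected those tumors would be charged with false positives. The excluded mice may well have had the most serious disease.

He should retrieve both kidneys and the full length of both ureters from every animal, including early deaths, and section them regardless of appearance. One side is insufficient because tumors are often unilateral. He should record each site separately, call a mouse positive if any site contains carcinoma, and call it negative only when all sites have been examined and are clear. Other mice remain unknown, and he should calculate performance with those assigned each way.

Normal reference material must come from untreated mice, since the tumor-free side also carries DNA damage. Cancer is only the probable cause of the early deaths, so he should confirm invasion and check that drinking stayed normal.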